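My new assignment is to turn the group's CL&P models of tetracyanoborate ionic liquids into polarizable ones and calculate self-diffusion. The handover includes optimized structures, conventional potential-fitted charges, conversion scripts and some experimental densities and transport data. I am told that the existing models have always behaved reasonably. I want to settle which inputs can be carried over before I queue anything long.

I cannot assume that the anion charges will transfer. Adding Drudes to CHELPG tetracyanoborate can draw the anions into aggregates, and I could lose a factor of four to seven in diffusion without any warning from the old models.

I will use atomic dipole moment corrected Hirshfeld (ADCH) charges. Multiwfn partitions the optimized anion's electron density, then represents each atomic dipole by nearby correction charges summing to zero. That avoids fitting buried atoms to an exterior potential, which is the suspected weakness. I will average equivalent sites, retain the full −1 charge and only then split the atoms into cores and Drudes.

The scripts need attention too. I want cation–anion Lennard-Jones well depths scaled and all like-ion values untouched, and I will read the output to make sure. Otherwise I risk low density and diffusion ten to twenty times too high.

Beyond a couple of phosphonium salts at 298 K, this choice is unverified. Each liquid therefore gets a pilot run, checked against experimental density and diffusion and against its nonpolarizable anion–anion distribution.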